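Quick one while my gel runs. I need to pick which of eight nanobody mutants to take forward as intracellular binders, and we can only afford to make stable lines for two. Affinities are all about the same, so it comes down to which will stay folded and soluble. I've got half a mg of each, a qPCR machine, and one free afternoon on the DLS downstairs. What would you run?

I'd run a thermal shift with and without reductant, then DLS on the best. The cytosol generally prevents the conserved disulfide forming, so stability when reduced is your most useful ranking.

1. Dilute each to 0.2 mg/mL in HEPES pH 7.4 with 150 mM KCl, with or without 10 mM neutralised TCEP, and incubate for an hour at 37°C.
2. Add SYPRO Orange to 5× and melt triplicate 20 µL wells from 25 to 95°C at 1°C per minute. This uses about 25 µg per mutant.
3. Look for a lower melting temperature with TCEP. No shift may just mean the buried disulfide survived, so try overnight reduction or a brief heating with TCEP. Two transitions suggest partial reduction, and the lower is the one to compare.
4. Take the best four to the DLS at about 1 mg/mL, comparing fresh samples with ones held reduced at 37°C overnight. Spin before incubating so you don't discard the evidence. Expect a monomer radius near 2 nm, then spin again and measure soluble recovery.

Pick the two with the highest reduced melting temperatures that stay monomeric, breaking ties in favour of more negative net charge.

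If you have mammalian constructs, transiently express the top three or four with your intended tag before committing. Bright, diffuse fluorescence or a strong soluble band should outrank the biophysics, because it also tests folding from scratch.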